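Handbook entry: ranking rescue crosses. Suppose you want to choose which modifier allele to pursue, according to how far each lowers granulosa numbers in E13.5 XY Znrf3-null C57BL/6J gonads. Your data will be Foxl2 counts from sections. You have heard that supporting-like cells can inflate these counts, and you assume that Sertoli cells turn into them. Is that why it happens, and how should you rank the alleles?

Supporting-like cells do expand and gain Foxl2 here. Raised WNT signalling probably diverts precursors and pre-Sertoli cells into them, though those low in Pax8 could be immature granulosa cells.

1. Run Foxl2/Pax8/Sox9 RNAscope on a few gonads per genotype, including controls, because apparent rescue could reflect fewer supporting-like cells.
2. Count would-be granulosa cells with any Pax8 above negative-control background, because the most granulosa-like express least.
3. Call counts marker-defined, because Pax8 separates these types imperfectly.
4. If those cells cannot change the ranking, keep it. Otherwise, try co-staining everything, and compare alleles on Pax8-positive and Pax8-negative Foxl2 counts separately.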